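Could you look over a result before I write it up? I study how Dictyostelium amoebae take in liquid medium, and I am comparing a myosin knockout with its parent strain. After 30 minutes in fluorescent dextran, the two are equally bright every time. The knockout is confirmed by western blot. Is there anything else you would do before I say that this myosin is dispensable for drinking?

Yes, compare the strains after a 1-minute pulse of 1–2 mg/mL dextran. Some cells expel a large share of ingested fluid within minutes, and a mutant that both drinks and expels slowly can look normal later. Latrunculin A masks its own entry defect this way in fly cells, but your amoebae may differ, so measure exit too. Load both strains for about 2 hours, wash, and follow the fraction retained in dextran-free medium, especially during the first 5 minutes. Lower early uptake with slower loss would reveal two offsetting defects.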